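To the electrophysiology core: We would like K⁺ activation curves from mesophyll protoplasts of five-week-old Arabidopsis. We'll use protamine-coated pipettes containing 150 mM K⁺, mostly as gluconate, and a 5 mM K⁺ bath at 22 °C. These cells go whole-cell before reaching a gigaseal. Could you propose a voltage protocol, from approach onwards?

Thanks for the details. Your recording begins before the preparation has settled, at a moment you don't choose. In any such procedure, the instrument's standby setting acts on the sample immediately, and an unsuitable one can ruin it before data collection starts.

For you, that setting is the holding voltage. Waiting near −70 mV for the seal to tighten often gives these protoplasts an ever larger inward current until they are lost. This is one laboratory's unexplained experience, so treat our protocol as a starting point.

Dial in 0 mV before contact and stay there while the current subsides and steadies, usually within ten minutes. Verify input resistance and access with small steps. Then apply one-second commands from +120 to −160 mV in 20 mV steps, resting at 0 mV for 20–30 seconds between sweeps. Much of the K⁺ conductance stays open at rest, so keep that hold but omit ordinary leak subtraction.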